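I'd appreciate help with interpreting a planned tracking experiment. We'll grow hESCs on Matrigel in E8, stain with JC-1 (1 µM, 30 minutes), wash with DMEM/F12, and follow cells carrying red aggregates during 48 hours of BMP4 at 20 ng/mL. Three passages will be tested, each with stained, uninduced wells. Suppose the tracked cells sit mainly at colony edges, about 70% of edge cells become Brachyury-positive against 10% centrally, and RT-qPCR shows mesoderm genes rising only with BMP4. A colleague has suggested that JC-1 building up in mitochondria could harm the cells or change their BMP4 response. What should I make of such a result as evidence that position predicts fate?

JC-1 forms red aggregates where it becomes concentrated in polarised mitochondria, so your red edge cells probably carry more dye than the central cells. That makes your colleague's suggestion worth weighing, because dye load and position could go together.

To explain the result, though, the dye would have to create a sevenfold difference in Brachyury-positive frequency. A 30-minute pulse at 1 µM followed by washing is a mild exposure, at the low end of ordinary staining conditions. There is no continuing supply to build up, and efflux and division reduce the load over 48 hours. Your stained, uninduced wells show that the dye does not switch on mesoderm genes by itself. They don't formally exclude a changed response to BMP4, but appreciable mitochondrial injury would be expected to show up as stalled growth, rounding or detachment. It is an implausible way to make most edge cells respond to an inducer while their neighbours barely do.

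Position, meanwhile, has a well-understood route to this pattern. In the tightly packed epithelial centre of an hESC colony, BMP receptors lie below the tight junctions, where ligand in the medium reaches them poorly, and secreted inhibitors such as Noggin further restrain signalling. Edge cells are more accessible. With the FGF2 in E8 supporting Brachyury induction, an outer band of positive cells at 48 hours is what you would expect in unstained colonies too.

If the 70% versus 10% split holds across all three passages, I would take it as good evidence that position predicts early, BMP4-driven differentiation towards a primitive streak or mesoderm fate. The Brachyury counts supply the spatial evidence, and the RT-qPCR supports the lineage and its dependence on BMP4. Go ahead with the staining as planned, define the edge by a fixed distance from the colony boundary, and report both percentages with passage as the replicate.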